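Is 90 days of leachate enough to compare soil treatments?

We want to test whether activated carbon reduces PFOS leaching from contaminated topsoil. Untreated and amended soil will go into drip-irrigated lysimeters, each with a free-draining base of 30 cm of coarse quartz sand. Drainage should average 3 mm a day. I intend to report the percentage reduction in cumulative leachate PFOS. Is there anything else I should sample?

Yes, sample the sand. A thick, unsaturated quartz bed retains PFOS coming out of topsoil. At your flow, the main breakthrough needs months to get started and then grows for more than a year. Both treatments could therefore give low leachate totals even if the untreated soil releases far more.

You might ask why something as plain as quartz sand does this. PFOS is a surfactant, and most likely it gathers where air meets water in the drained pores. Sorption to the grains or to soil matter carried into them may play a part too. You can follow all of these steps without settling that.

1. Compare scales. You will collect 270 mm of drainage. Models of thick, coarse sand about 20% saturated put the average delay near 60 mm per centimetre, so about 1,800 mm for your base. The rise begins much earlier than that average, and the figure is a rough one that may exaggerate retention.

2. Measure your own lag. Make two small outlet assemblies, only one containing the bed. Drip the same PFOS solution through both at 3 mm a day, at the concentration you expect in leachate. Plot outlet concentration against cumulative drainage. The bed matters if the offset is a sizeable share of 270 mm.

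3. If so, first try cutting down or leaving out the sand in small units with both soils. Treat this as an experiment, because the sand is also a filter. Check whether fines carry PFOS through and whether soil wetness changes.

4. If the bed stays, put its retention in your transport model and run until you see the main breakthrough. Saturated packing followed by abrupt draining produces a small initial pulse, so keep going when that fades.

5. At the end, extract every bed and draw up a balance of soil, sand and leachate.

For each lysimeter, take release as leachate PFOS plus bed PFOS. Report the reduction as 100 × (1 − amended release / untreated release).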